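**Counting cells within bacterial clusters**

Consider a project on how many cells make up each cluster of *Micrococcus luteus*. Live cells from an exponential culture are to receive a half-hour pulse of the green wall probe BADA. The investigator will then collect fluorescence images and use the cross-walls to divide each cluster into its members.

Such a count depends on every septum being visible. In live, exponential *Deinococcus radiodurans*, a 30-minute BADA pulse can leave septa dark despite labeling the outer wall, making sisters look like a single cell. That does not establish the same behavior in *M. luteus*, but it is reason to include the membrane stain Nile Red and check.

Divide a culture in two. Stain one half with both dyes and the other with Nile Red only. The *Deinococcus* recipe offers a starting point: 31 µM BADA for 30 minutes, with 15 µM Nile Red present for the final 15, followed by a rinse in medium. Image promptly, at settings that show no green septa in the Nile Red control, so that its fluorescence is not mistaken for BADA.

Take double-stained cells without selecting for appearance, and mark closing and completed septa using only green. Then compare with the red channel. If green shows them all, BADA alone can locate septa under these conditions. Otherwise, retain Nile Red and count from the membranes.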